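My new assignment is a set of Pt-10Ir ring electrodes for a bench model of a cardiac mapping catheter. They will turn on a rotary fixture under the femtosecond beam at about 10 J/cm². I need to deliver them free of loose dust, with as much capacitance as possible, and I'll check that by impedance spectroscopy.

Dropping the rings into ethanol and sonicating is tempting, but curved or flat, this is the same fragile texture. One minute costs it fragments as long as about 10 µm, and a final look wouldn't warn me.

Dry-ice spray limits the fragments to about 4 µm and leaves higher capacitance, with much the same short-term shape stability. So I'll texture one arc, stop the beam, and clean that arc with CO₂ snow angled about 30° to the stage. Then I'll rotate and repeat around each ring.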